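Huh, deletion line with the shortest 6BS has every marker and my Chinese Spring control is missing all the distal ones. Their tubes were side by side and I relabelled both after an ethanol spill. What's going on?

You almost certainly swapped the two tubes when relabelling. Chinese Spring should have every marker and the shortest 6BS line should lack the distal ones, so each is giving the other's pattern.

1. Run one distal and one proximal 6BS marker on both tubes, alongside independent Chinese Spring DNA and water. A sample from known leaf or seed of the deletion line makes the comparison complete.
2. If the patterns confirm the swap, relabel the tubes and correct any scores and dilutions made since the spill. Your other lines' results should stand.
3. If anything is ambiguous, or liquid could have entered the tubes, discard both and extract again from the original stocks.

Ethanol-resistant labels, or pencil on tape, on both lid and side will survive the next spill.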